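Non-infectious virus particles stripped of their envelope protein can still cling to lactobacilli, probably because other glycoproteins on them bind bacterial sugar receptors. Anyone using them as the blank for bacteria designed to catch that envelope protein will subtract too much and underestimate capture.

Parasitologists face something similar when withdrawing a drug to deplete a malaria transport protein. The culture kept on the drug can already be impaired, possibly from incomplete expression, so the protein seems dispensable. Each baseline contains some of the very effect being sought. I mention this because of your plan.

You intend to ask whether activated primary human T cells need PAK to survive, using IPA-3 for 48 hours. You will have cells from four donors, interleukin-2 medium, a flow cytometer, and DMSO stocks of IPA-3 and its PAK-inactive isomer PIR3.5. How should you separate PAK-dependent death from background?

It is tempting to let the near-identical reagent define background, but anything it does independently will erase part of your effect. PIR3.5 could be your sticky particle, leading you to overlook a real need for PAK. It is much deadlier than IPA-3 in HL-60 cells, though mild in most other leukemic lines, so your cells need their own check. Unlike the stickiness, which a competing sugar reduces, this toxicity has no known cause to block.

Start with untreated cells, vehicle and both compounds at 5, 10 and 20 μM. Fix the density, and check IPA-3 uptake at one hour by its fluorescence, using 405 nm excitation and 450 nm emission. If PIR3.5 kills substantially, don't subtract it or call IPA-3 off-target. Credit PAK only if an unrelated inhibitor or genetic depletion suppresses its activity comparably and reproduces the death.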